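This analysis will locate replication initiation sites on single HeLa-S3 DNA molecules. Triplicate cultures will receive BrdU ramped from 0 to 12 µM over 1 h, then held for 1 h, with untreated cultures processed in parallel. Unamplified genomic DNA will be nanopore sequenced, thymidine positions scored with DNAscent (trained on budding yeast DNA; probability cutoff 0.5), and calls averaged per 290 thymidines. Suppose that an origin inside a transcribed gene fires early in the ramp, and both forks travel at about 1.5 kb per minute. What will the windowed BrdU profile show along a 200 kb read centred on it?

BrdU replaces thymidine in new DNA at a frequency that follows its availability, so the ramp stamps each stretch with the time it was copied. DNA made early carries little BrdU, and DNA made later carries more. A window of 290 thymidines spans roughly 1 kb, or about 40 seconds of fork travel, giving about 200 points along the read.

A caller trained on yeast could misread some human sequence, particularly near methylated CpGs, which are abundant in transcribed genes. To create or hide an origin, however, those errors would have to imitate or cancel a sustained gradient over tens of kilobases on both sides. Scattered miscalls averaged over 290 positions will mainly add a small background, which the untreated cultures will measure. They should not change the shape.

Each fork will cover 100 kb in about 67 minutes. If the origin fires 10 minutes into the ramp, for example, each will travel about 75 kb before the concentration levels off, and the remaining 25 kb during the hold. Uptake lag and saturation of incorporation may shift or round these shoulders.

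The profile will therefore be a roughly symmetrical valley, with low BrdU at the centre, rising on both sides towards high plateaus near the read ends. We will read the two slopes as diverging forks and place the initiation site at the minimum between them, inside the gene.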